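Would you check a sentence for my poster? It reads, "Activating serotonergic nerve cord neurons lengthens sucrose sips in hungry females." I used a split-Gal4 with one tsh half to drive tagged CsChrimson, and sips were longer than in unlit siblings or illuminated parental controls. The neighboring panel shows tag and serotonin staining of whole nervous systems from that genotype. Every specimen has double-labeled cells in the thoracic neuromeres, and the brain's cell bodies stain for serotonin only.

Keep the sentence. It would overreach if the effector were also present in brain neurons, as can happen with the Trh-Gal4/tsh flip-out in the lateral subesophageal and posterior lateral protocerebral clusters. You would then have to credit all the labeled groups together. Your staining shows the brain's serotonergic cells free of effector in the very genotype you tested, so the nerve cord attribution stands. Put the sip durations and controls beside those images, give the genotype and starvation time in the legend, and print the poster.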